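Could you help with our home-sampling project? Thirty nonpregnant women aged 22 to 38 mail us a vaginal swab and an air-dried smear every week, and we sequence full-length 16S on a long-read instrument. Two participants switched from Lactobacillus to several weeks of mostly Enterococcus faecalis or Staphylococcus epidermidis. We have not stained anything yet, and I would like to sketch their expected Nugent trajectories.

Draw both trajectories as most likely staying at 0–3. Adding points for lost lactobacilli suggests 4–6, but Enterococcus- and Staphylococcus-dominated communities most often score low on paired smears. Long reads still measure proportions, which cannot tell you how many rods a microscopist will see.

Label each week by community subtype, keeping these two separate, and predict from that label. Then have the slides scored blind and tabulate them by subtype and woman. Evidence for these rare communities is thin, some weeks may score higher, and a flat trajectory can conceal a complete change of community.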